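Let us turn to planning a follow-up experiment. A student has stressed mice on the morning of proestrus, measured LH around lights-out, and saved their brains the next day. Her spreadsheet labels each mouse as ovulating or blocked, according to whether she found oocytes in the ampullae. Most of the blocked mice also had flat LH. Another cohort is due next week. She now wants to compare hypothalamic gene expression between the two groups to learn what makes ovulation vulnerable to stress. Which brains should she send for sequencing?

She cannot choose yet, because her blocked group may contain mice that ovulated. Oocytes only pass through the ampulla. If they were released early, they may be further along by morning, and evening LH may be flat too. Sequencing would then average together animals with different responses.

Next week she should remove both oviducts intact, 16 to 17 hours after the expected LH peak, and verify that controls have swollen ampullae containing oocytes. Wherever an ampulla is empty, she should tease open the entire tube and write down how many oocytes she finds and where.

That gives her three groups. Ampullary oocytes mean roughly normal timing. Oocytes further down suggest early ovulation, although position is indirect evidence. Only two fully searched, empty oviducts count as no ovulation detected, and even those mice might have ovulated later.

Expect the early group to be a small minority, but the evidence is thin and cohorts vary widely, so she must measure it herself. The old blocked samples should be relabeled as unresolved, unless saved ovaries can be checked for fresh corpora lutea.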